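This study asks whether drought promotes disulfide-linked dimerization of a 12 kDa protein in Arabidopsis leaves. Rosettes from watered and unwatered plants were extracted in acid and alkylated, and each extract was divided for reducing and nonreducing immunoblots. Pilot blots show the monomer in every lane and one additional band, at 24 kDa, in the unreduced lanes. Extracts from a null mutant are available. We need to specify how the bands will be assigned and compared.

Band assignment will follow standard practice. In total leaf extracts, a band that appears only without reductant needs special caution when it lies near 50–55 kDa, because the abundant Rubisco large subunit can give more nonspecific signal there under nonreducing conditions. Our band is at 24 kDa, well clear of that position. Rubisco large subunit background does not explain it, and no Rubisco depletion is planned.

We will treat the band as a candidate disulfide-linked form of the target. As routine validation, we will confirm that it is absent from unreduced null mutant extract and that reduction returns signal to the monomer.

For each plant, both bands will be measured in the unreduced lane within the linear range of detection. We will divide the upper signal by their sum and compare this ratio between watering treatments, with plants as replicates. The ratio is a relative index, since the two forms may transfer differently. Total abundance will come from the reduced lanes. We will call the species a probable homodimer, because size alone cannot exclude a similarly sized partner.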